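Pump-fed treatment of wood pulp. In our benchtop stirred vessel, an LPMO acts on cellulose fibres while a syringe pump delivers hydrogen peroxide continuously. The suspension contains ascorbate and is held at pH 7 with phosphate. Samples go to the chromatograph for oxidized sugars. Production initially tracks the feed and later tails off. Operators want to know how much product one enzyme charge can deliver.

1. Run a matched MOPS vessel, because phosphate can slow copper reduction about tenfold and hasten inactivation in some LPMOs.

2. Compare early rates and final yields separately. Feed-limited rates can agree while lifetimes differ.

3. When production stalls with peroxide present, add fresh enzyme. Recovery indicates inactivation.

4. Lower ascorbate and pulp separately in both buffers. Each reduction supports many cleavages, so slower reduction costs product only once re-reduction becomes limiting. A widening gap suggests this.

5. Quote capacity by buffer and retest each enzyme, since evidence is sparse.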